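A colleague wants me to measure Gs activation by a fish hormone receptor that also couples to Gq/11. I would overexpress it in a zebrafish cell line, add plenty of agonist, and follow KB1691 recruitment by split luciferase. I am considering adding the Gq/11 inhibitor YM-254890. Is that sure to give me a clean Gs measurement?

No, I can't count on it. Without inhibition, KB1691 can report a Gq/11-dependent signal that inflates apparent Gs activity. That is known from receptor overexpression in HEK293 cells, so in fish cells it is a risk to test. The inhibitor also removes any real influence of Gq/11 on Gs.

I'll give 1 µM YM-254890 for 30 minutes beforehand, keep it in during reading, and run 0.1% DMSO alongside. I'll also confirm that it blocks a known Gq/11 response in these cells. If it does, I'll take the surviving recruitment as my Gs estimate.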